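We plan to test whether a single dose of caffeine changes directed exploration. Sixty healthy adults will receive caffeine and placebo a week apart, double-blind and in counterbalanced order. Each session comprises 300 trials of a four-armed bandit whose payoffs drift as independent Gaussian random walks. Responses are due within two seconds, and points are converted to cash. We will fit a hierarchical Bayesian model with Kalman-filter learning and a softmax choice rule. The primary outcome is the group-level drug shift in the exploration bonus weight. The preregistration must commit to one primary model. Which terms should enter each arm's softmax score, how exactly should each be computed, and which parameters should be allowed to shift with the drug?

With four drifting arms, the Kalman filter supplies a predicted mean and variance for each before every choice. The obvious score combines the mean with an uncertainty bonus, so I need to consider what else could move that bonus weight.

Uncertainty falls when an arm is sampled and grows while it is neglected, making it nearly a mirror image of recent choice history. Any habit of repeating choices will therefore resemble uncertainty aversion, and a caffeine effect on habit could masquerade as altered exploration. A previous-choice indicator absorbs only part of this, since attraction to arms chosen two or three trials ago would still load on the bonus. A decaying choice trace covers both cases and includes simple repetition as a limit.

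Caffeine could also change choice consistency, so value sensitivity must be free to shift. Practice is less worrying because order is counterbalanced. Two seconds should produce few omissions, which can be left out of the likelihood while uncertainty keeps growing. Freeing the filter's noise variances would let the scale of uncertainty trade against its weight, so I would fix them, along with any mean reversion, at the generating values.

The chosen arm's mean then updates by the prediction error times the gain, which is its variance divided by that variance plus observation variance. Its variance is multiplied by one minus the gain, and all arms then receive the diffusion variance. Each session starts from the task's initial payoff distribution. Each trace starts at zero and moves by a fitted fraction toward one when its arm is chosen and toward zero otherwise.

I would preregister a score summing three separately weighted terms, namely the pre-choice mean, the pre-choice standard deviation of that mean excluding observation noise, and the choice trace, with no additional temperature. All three weights and the logit of the trace rate would have participant-level drug shifts drawn from group distributions, with the mean uncertainty-weight shift as the primary outcome. My one check would be a recovery simulation establishing that changes in perseveration and exploration can be told apart. I am fairly confident in this specification.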